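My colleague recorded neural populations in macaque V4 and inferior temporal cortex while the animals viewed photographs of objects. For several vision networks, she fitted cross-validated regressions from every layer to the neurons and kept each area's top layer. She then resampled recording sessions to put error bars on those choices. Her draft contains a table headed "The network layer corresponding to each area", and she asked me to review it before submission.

Assign the layers again using representational similarity analysis, choosing the layer whose pairwise image dissimilarities best rank-correlate with each area's. Regression can ignore features the neurons lack, while this comparison penalizes them, so each can reliably favour a different layer. Resampling sessions never exposes that.

Next, correlate the two metrics' relative layer depths across network-area pairs, and compare this with each metric's agreement between independent halves of the recordings. High agreement within metrics but much lower agreement between them indicates metric dependence. The draft should claim only what both support, which may be just the areas' order.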